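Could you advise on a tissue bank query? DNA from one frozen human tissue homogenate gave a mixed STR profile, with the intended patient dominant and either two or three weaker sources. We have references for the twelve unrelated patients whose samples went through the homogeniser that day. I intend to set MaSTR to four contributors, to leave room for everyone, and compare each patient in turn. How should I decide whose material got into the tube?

Leaving room for everyone means your model may contain one person too many. That spare component is poorly constrained, so an absent patient may fit it at some loci and fit other components elsewhere. MaSTR's Simple LR, labelled "sub-source", does not track those switches. With a surplus contributor, expect it to put uninvolved patients above 1.

1. Base your decisions on the Overall LR, labelled "sub-sub-source". Check that your version multiplies locus LRs with the patient held in one position, adds the products for all N positions, and divides by N. Absent patients should generally remain below or around 1.
2. Analyse with both three and four contributors, since too few can exclude a real source. Flag patients whose interpretation changes.
3. Rerun each analysis, looking for agreement within roughly a factor of ten. Reamplify if the weak sources are at trace level, because dropout can shift LRs enormously.
4. Test many simulated non-contributors under both models, as this behaviour has been checked only narrowly. At most about one in 100 should reach an LR of 100.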